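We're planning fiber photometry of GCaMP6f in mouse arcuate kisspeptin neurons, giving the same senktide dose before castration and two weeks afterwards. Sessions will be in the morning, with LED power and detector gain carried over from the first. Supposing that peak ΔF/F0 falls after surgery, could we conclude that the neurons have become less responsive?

Both your detector range and your denominator rely on a baseline that the treatment might move. A reporter's resting output follows the physiology of its cell. When that output rises, peaks have less room, and any given increase becomes a smaller fraction of baseline. Castration could therefore lower your ΔF/F0 with no loss of responsiveness.

In slices, gonadectomy can make these neurons severalfold brighter between events, without evidently adding indicator or raising event frequency. Whether that happens in living mice needs testing, so the conclusion wouldn't yet be safe.

Pilot intact and castrated animals with your highest dose, and choose light levels that keep raw peaks below the detector's limit. In the main experiment, measure each mouse's event-free fluorescence before and after surgery at the same measured, nonsaturating power. Report that baseline and the absolute rise alongside ΔF/F0.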